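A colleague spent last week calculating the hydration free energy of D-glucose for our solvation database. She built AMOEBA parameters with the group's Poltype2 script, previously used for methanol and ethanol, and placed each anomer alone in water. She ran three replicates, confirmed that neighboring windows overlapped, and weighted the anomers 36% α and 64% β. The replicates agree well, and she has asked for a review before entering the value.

The sampling is sound, but all three replicates share one parameter file. That script probably scales hydroxyl oxygen quadrupoles to 0.6–0.7, as small alcohols require. In glucose, this weakens hydrogen bonding enough to leave the answer roughly 4–6 kcal/mol above the usual experimental value of −25.5, itself uncertain. She should check against the unscaled multipoles, divide all components of any reduced quadrupole by the factor used, and rerun at full gas-phase strength. The entry should specify dilute use, since the restored parameters make diffusion in concentrated solutions even more sluggish.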